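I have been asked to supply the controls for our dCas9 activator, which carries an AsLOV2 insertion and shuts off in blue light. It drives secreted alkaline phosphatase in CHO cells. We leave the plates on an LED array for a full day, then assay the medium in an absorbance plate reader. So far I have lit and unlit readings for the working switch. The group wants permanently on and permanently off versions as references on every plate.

My instinct is to order C450V and I532E/A536E, but this enzyme collects in the medium all day, so any remaining light response has hours to add up. A different host protein and detector do not remove that concern. In a strong switch, either mutant can still change output tenfold or more, which would make my references move with the lamp.

For the on reference, I will start with Q513L, numbered as in full-length phototropin. It disrupts the glutamine linking flavin changes to the Jα helix. Cysteine mutants only prevent the adduct and may still signal through photoreduction, so I have no reason to trust C450A more than C450V.

Each candidate goes on lit and unlit plates alongside the parent and the activator without AsLOV2, at our actual intensity for the whole day. I will prepare dilutions covering the parent's entire range for the mutants too, so that saturation cannot hide a response.

Medium from plain cells supplies my background, and the ratio is (dark − background)/(light − background). Q513L passes only if that is near one and its phosphatase level resembles the unlit parent's. A broken activator would also be flat. If a mutant responds while the insertion-free activator does not, I will suspect residual switching before phototoxicity.

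The off reference is harder, because I532E/A536E only partly mimics the lit state. I will use the illuminated parent as that benchmark. For measurements within minutes of illumination, I could pre-illuminate V416L, after confirming that it reaches lit-state output in cells. Its recovery takes over an hour, but that will not cover a day in darkness.

Validation has to use the phosphatase readout, since a modest binding change can accompany a huge expression change. Support for Q513L comes from a different fusion, and labs have had mixed outcomes, so I will label nothing as locked until these plates confirm it.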